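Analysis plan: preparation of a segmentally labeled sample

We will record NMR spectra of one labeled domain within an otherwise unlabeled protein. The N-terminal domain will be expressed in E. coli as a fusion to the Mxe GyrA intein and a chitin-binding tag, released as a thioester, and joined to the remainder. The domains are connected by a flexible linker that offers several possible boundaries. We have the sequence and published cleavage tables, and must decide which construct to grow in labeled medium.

We will end the fragment at a native linker glycine, or substitute one if tolerated, and clone a second junction as a backup. The tables favor Lys, Arg and Gln, but these can also hydrolyze inside the cell, often wasting nearly half the fusion at 25–37 °C. Hydrolyzed fragment cannot ligate. Glycine tends to lose under about a tenth and still releases well with concentrated MESNA.

Constructs will therefore be judged on the whole product:

Yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

1. An unlabeled pilot will be expressed at 25 °C for about six hours and run on a thiol-free gel. After each band's intensity is divided by its molecular mass, loss equals free intein / (free intein + fusion). If loss is high, we will move the junction or try 18 °C. Because cooling lowers expression, intact fusion per liter will decide.
2. Fusion will be bound to chitin without thiols and cleaved with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. We will check the beads for uncleaved fusion and confirm a mass 124 Da above the free acid.
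3. The cysteine partner will be checked separately. Ssp DnaB fusions can cleave completely in cells, so protease exposure of the cysteine is our alternative.
4. Before ordering isotope, we will ligate as near 1 mM as solubility permits, recovering unreacted fragments for reuse. For a homodimer, the fully ligated fraction will be estimated as efficiency squared.
5. We will assay function, since the junction will probably be mutated.

If soluble fragments keep ligating poorly, we will consider split-intein trans-splicing in vitro, accepting more linker changes. Support for glycine is narrow and laboratories report mixed results, so our pilot must confirm the choice.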